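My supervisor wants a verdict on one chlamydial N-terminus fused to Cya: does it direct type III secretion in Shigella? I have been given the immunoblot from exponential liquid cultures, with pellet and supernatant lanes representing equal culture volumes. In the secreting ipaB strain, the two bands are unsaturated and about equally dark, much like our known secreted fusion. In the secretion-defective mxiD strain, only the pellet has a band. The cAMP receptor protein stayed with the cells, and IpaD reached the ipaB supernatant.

Can I take this band at face value? I would doubt it if it were a trace of a very abundant fusion, made visible by loading far more culture in the supernatant lane. These lanes represent equal volumes, though, so similar bands mean that about half of the fusion left the cells. That is a clear share. The controls exclude lysis and confirm working secretion, and mxiD releases nothing. I will record "signal, liquid culture" and tell my supervisor that Shigella recognizes this N-terminus.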